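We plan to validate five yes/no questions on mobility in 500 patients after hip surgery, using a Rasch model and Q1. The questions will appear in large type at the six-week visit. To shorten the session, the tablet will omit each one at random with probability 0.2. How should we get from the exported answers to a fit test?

One might fear that frailer patients will leave more gaps, but your tablet chooses the omissions by chance. The delicate part is that you'll be testing a model on a table that invites completion. Whenever gaps receive their most probable values, those entries follow rigidly from the rest and lack the variation that the test expects.

If you entered the likeliest answer for each patient and question, a modest chance of managing stairs would become a certain no. Refitting doesn't undo this, and Q1 would reject a true model much of the time, perhaps costing you a good question.

So leave the gaps, and fit all observed answers by marginal maximum likelihood. Q1 may still reject about one sound dataset in ten, so cross-check it on the patients who saw all five questions. Should your software demand filled cells, draw each at random from its Rasch probability, only for patients with three or more answers, and retain everyone else's observed responses.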